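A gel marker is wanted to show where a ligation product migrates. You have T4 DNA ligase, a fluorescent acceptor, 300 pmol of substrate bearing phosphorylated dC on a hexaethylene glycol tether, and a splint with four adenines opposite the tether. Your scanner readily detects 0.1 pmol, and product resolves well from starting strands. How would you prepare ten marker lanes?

Model answer. A flexible link here faces a stiff segment that exceeds its reach, which tends to keep the reacting ends apart. Four adenines, probably because they stack instead of looping out, give only about a fifth conversion, whereas two thymidines give about 90%.

That loss matters when yield matters. A marker reports only position, and the splint, which comes off in a denaturing gel, cannot change that. A fifth of 300 pmol is 60 pmol, far more than ten lanes need.

Use the splint provided. Ligate for six hours at 20°C with a slight excess of enzyme and 30 µM ATP, then load about 1 pmol of product per lane.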